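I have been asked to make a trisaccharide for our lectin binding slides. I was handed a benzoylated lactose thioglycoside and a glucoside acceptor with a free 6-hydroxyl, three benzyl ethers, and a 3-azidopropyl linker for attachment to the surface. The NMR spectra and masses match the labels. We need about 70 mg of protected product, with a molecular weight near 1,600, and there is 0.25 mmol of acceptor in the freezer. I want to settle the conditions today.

The linker deserves a look first. Surface linkers often end in a thioacetate, and a thioester can wreck a premixed thioglycoside coupling, probably because the promoter attacks its sulfur too. In that case I would consume the promoter with the donor before adding the acceptor.

This linker ends in an azide, however. The acceptor contains no sulfur, and both the azide and the benzyl ethers ordinarily tolerate NIS/TfOH. I can mix the partners as usual.

At a cautious 50% yield, I need 70 mg divided by (1,600 mg/mmol × 0.5), or about 0.09 mmol of acceptor. That leaves ample material for a 0.02 mmol pilot. Counting equivalents from the acceptor, I will work as follows.

1. I will combine the acceptor with 1.2 equivalents of donor, coevaporate them with toluene, and dry them under vacuum.
2. I will dissolve both in dry dichloromethane, at about 0.05 M acceptor, and stir with activated 4 Å sieves under argon for 30 minutes.
3. After cooling to −30 °C, I will add 1.5 equivalents of NIS and then 0.15 equivalent of TfOH.
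4. I will follow the reaction by TLC, letting it warm toward 0 °C if the benzoylated donor is sluggish.
5. When the acceptor has gone, I will quench with triethylamine, filter through Celite, and wash with aqueous thiosulfate and bicarbonate.
6. I will dry and concentrate the organic layer, then purify the residue on silica.
7. I will confirm the mass, look for the azide IR band near 2,100 cm⁻¹, and check that the new anomeric proton has the roughly 8 Hz coupling of a beta linkage.

The pilot's isolated yield will then set the size of the main batch.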